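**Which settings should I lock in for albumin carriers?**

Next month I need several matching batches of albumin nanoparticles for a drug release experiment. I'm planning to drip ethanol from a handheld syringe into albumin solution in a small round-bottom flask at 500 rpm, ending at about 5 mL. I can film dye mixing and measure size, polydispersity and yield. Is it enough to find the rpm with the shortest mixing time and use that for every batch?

Clamp the syringe at a measured height above the liquid, and test that height together with speed. An rpm series with a wandering hand leaves a potentially large effect uncontrolled. For single drops entering 5 mL of aqueous ethanol in a round-bottom flask at 400–800 rpm, falling 3.5 cm makes mixing around five to eight times quicker than entering at the surface. That rivals or beats doubling the speed, though the benefit is gone at 200 rpm.

Whether it carries over to a prolonged ethanol feed into albumin is something to check. At 500 rpm, film four dyed additions from the surface and four from 3.5 cm, timing how long the colour takes to even out. Keep the needle and flow rate the same, ideally with a pump. If the gain is larger than the variation between repeats, shortlist the raised position. Otherwise, try both heights at 1,000 rpm, and work with speed alone if height still doesn't help.

Faster mixing does not guarantee better carriers, so make particles at the shortlisted settings. Choose on size, polydispersity and yield together, then use that height and speed for every release batch.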